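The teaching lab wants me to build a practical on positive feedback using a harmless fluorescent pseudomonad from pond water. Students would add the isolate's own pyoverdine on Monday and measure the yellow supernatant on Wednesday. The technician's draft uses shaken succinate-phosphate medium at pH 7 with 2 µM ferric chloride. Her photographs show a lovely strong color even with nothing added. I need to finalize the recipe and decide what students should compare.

That colorful blank worries me, because students cannot watch synthesis switch on if it is already running. The ferric salt probably leaves the cells hungry for iron. Supplying pyoverdine would ease that hunger, and the class might deduce negative feedback.

The key edit is to use 2 µM freshly dissolved ferrous sulfate. Although it oxidizes, it can keep production repressed from Monday to Wednesday with no chelator.

My handout will have students pipette 0, 1 or 10 µM pyoverdine into iron-free medium in acid-washed flasks. Iron goes in afterward, so the pigment can catch it before it precipitates. Each 50 mL gets 100 µL of just-made, filter-sterilized 1 mM FeSO₄·7H₂O. They will inoculate lightly, shake at room temperature, then divide supernatant A400 (1 cm) by 0.019 and subtract the dose to get µM made. One bench will use ferric chloride for contrast.

I cannot assume conditions from one P. putida strain suit this isolate, or that it shows feedback at all. I will rehearse first, adjusting iron to the lowest level that gives well-grown, pale controls.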